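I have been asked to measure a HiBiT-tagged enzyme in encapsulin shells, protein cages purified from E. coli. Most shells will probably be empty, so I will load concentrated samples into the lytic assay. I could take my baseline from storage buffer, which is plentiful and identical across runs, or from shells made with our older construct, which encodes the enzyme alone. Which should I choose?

Buffer would remove a great deal of scaffold along with a little tag. When two things disappear together, the interesting one tends to be credited with what both were doing. I remember that a sugar added to induce a bacterial gene can rescue a mutant on its own, making the gene seem responsible.

My shells are the sugar in that story. If they give light, I'll overstate loading or find enzyme where there is none. Untagged MMLV/VSV-G virus-like particles do give signal in this assay, which buffer and untransfected medium miss. I don't know that encapsulins will, so I need to check.

I'll choose the older, untagged construct and purify three independent batches identically. I'll quantify shell protein on a stained gel, then read equal inputs neat, at 1:10 and at 1:100 alongside buffer. Within the linear range, I'll subtract the untagged mean and report enzyme only when the difference exceeds three standard deviations of those batches.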